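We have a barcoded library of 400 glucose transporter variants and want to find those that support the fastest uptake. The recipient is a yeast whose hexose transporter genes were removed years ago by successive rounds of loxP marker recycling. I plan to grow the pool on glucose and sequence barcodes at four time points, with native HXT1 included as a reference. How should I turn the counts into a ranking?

Most people would first fit ln(variant reads/HXT1 reads) against time and sort the slopes. That measures growth differences within the pool, but every member shares one background. If marker recycling left damage that restricts growth, all adequate transporters will tie with HXT1. Deeper sequencing cannot separate them.

Before pooling, grow three separate cultures in your selection medium: the original wild type, the recipient with empty vector, and the recipient with HXT1. Take each exponential slope of ln(OD) against time, then divide the HXT1 rate by the wild-type rate. Also try a few transporters known to differ.

One plasmid-borne transporter may not replace a whole family, so expect some deficit. However, a small ratio together with tied rates points toward the recipient. In that case, remake only the necessary deletions with Cas9 in a healthy parent, maintaining it on a carbon source it can still use. Repairing one suspect locus may leave other damage behind.

Repeat the controls, then compete the entire library, since any earlier leaders may have been noise. If scores still cluster, measure uptake directly.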